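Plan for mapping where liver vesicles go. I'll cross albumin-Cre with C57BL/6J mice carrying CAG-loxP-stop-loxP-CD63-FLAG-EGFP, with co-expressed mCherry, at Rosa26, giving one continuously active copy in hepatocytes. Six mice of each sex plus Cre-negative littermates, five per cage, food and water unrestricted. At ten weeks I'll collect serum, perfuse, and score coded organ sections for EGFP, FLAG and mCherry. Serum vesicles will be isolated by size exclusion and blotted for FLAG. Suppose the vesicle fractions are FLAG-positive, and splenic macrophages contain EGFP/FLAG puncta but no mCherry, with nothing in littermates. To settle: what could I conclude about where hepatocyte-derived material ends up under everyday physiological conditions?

Could the reporter make these mice abnormal enough to misrepresent everyday traffic? That would take a substantial disturbance of liver function or general health. Rosa26 tolerates insertions well, there is only one copy, and albumin-Cre largely confines expression to the liver. Nothing here suggests impaired growth or metabolism, so it is reasonable to treat these freely fed, unchallenged animals as physiologically normal.

FLAG in the size-exclusion vesicle fractions indicates that tagged CD63 enters the blood on vesicle-sized particles. Negative littermates argue against autofluorescence, nonspecific antibody binding and a leaky stop cassette, and perfusion removes signal carried in blood. Macrophages that had switched on the reporter themselves should also contain mCherry. EGFP/FLAG puncta without it therefore point to acquired material, consistent with endocytic uptake by cells that filter the blood.

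I could conclude that, under everyday conditions, hepatocytes release CD63-bearing material into the circulation, and that splenic macrophages are one of its destinations, most likely through uptake of circulating vesicles.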